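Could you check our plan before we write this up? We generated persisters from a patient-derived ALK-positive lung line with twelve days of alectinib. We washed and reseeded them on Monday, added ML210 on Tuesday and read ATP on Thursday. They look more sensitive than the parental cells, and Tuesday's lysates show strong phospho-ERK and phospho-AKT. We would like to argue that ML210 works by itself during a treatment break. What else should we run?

Your ML210 went on just one day after alectinib came off, and neither blot measures ALK itself. ALK can still be suppressed then, while EGFR/HER3 signalling restores ERK and AKT. You may effectively have tested a combination.

Start by probing Tuesday's lysates for phospho-ALK and total ALK, alongside untreated parental cells and persisters never taken off drug. Calculate each phospho/total ratio, subtract the on-drug ratio, and divide by the parental minus on-drug difference. Values near one indicate recovery.

Next, repeat your wash and sample at 0, 1, 3, 7 and 15 days, covering dosing and readout too. Too little is known to predict your line's timing.

At the earliest recovery, test ML210 with and without added alectinib, including parental, newly washed and continuously treated cells. Take starting counts and recheck alectinib tolerance, which wanes off drug. Killing without alectinib in recovered cells supports your argument. If tolerance and ML210 sensitivity vanish together, the question stays open.

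For now, report sensitivity in inhibitor-free medium a day after washing, and acknowledge possible continuing ALK suppression.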